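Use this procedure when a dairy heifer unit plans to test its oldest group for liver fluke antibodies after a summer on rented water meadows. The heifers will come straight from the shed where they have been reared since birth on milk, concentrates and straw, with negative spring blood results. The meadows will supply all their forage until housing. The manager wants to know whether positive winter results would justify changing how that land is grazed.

These heifers, although the unit's oldest, will start their first grazing season uninfected and seronegative. Positives can mislead in old cows with earlier grazing behind them, probably because untreated flukes persist for years. This group has no such past, so read its results in the usual way.

1. File the spring results and grazing dates by ear tag, because they define when infection could have occurred.

2. Take blood about four weeks after housing, so that late infections have time to produce antibodies.

3. Run the same ELISA as in spring, with kit controls, to keep the results comparable. Repeat any borderline samples.

4. Divide the number newly positive by the number retested. This estimates the share infected during the season.

5. Attribute confirmed positives to the water meadows, since the heifers will have had no other exposure.

6. If positives appear, advise the manager to arrange treatment with the vet and to fence off the wet ground or graze the next group elsewhere.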